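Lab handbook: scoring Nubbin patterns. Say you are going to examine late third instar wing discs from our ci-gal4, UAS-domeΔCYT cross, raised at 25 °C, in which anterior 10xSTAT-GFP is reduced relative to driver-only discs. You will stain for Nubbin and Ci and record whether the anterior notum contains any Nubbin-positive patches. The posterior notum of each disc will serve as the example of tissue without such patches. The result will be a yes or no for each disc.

Use the posterior notum as planned. It is a poor reference after anterior dome or stat92E RNAi, which raises Unpaired expression and posterior signalling and induces ectopic wing there. This cross uses truncated Dome with ci-gal4 at 25 °C, which does not produce that ectopic tissue. Since the posterior only has to show what a notum without Nubbin patches looks like, it suits the job.

1. Collect wandering third instar larvae of the correct genotype. Keeping the stage consistent makes the patterns comparable.

2. Dissect and fix the discs with the notum intact. A torn disc may have lost the region you need to score.

3. Stain for Nubbin and Ci, and add a nuclear counterstain. Ci identifies the anterior compartment, while the counterstain helps distinguish nuclear signal from debris.

4. Mount the discs flat and collect a stack through the epithelium. A fold can place pouch cells over the notum and resemble a patch in a projection.

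5. Set the exposure using the pouch. Its normal Nubbin expression shows that the stain worked and what positive nuclei look like.

6. Locate the pouch, hinge and notum before scoring. Anterior truncated Dome leaves compartment size about normal but shrinks the anterior hinge, so wing and notum lie closer together. The edge of the main Nubbin domain should not be counted as a new patch merely because it is near the notum.

7. View the anterior and posterior notum with the same display settings. Score yes for a separate group of anterior nuclei with clear Nubbin staining, and no if the region shows only the background seen posteriorly. A fixed rule keeps different scorers consistent.

8. Enter one score per intact disc, so that a disc with several patches counts once. Report the number of positive discs out of the total scored.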